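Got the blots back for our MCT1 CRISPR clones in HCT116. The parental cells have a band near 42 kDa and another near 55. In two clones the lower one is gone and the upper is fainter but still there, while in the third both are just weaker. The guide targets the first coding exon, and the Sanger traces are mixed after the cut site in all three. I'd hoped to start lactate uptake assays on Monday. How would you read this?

My best bet is that the first two clones are knockouts and the third retains a working allele or is a mixed population. MCT1 usually runs around 40 to 45 kDa, below its predicted 54, so the lower band is the one that should disappear. Mixed traces are expected when alleles carry different indels, so they don't settle it.

The upper band has two main explanations:

- Most likely it is a cross-reacting protein, fainter because of loading or clonal variation. Normalize to a total protein stain, which will also show whether clone three is simply underloaded. MCT1 isn't glycosylated, so a glycoform is not the explanation.

- Less likely, some MCT1 survives through an in-frame allele or a downstream start and runs high because it has aggregated. Direct SDS extraction and heating, even at 65°C, can drive some multipass proteins into a discrete band a little above the monomer. If you used either, run those samples beside cells extracted cold in 1% dodecyl maltoside and left in reducing sample buffer overnight at room temperature. If the lower band returns in the clones, they still make MCT1. You can also try an antibody against another epitope, ideally C-terminal, or see whether MCT1 siRNA reduces the upper band in parental cells.

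Today, run the traces through ICE or TIDE against the parental sequence. You want only frameshifts, with no wild-type or in-frame contribution. HCT116 is near diploid, so more than two alleles suggests a mixed clone that needs recloning. If the fit is poor, sequence the amplicons by NGS or after cloning.

If the first two pass, go ahead on Monday, treating it as a pilot and leaving the third out of your knockout group:

- Test parental cells and both clones with and without AZD3965 at about 100 nM. It should reduce parental uptake and do little in a true knockout, though it also has weaker activity against MCT2.

- Expect residual uptake, because HCT116 can also express MCT4. Match confluence across lines, and blot for MCT4 in case the clones have compensated.

- Start with a time course from about 15 seconds to five minutes, stop with ice-cold washes and normalize to protein. Late readings approach equilibrium and can hide a real difference.

If both clones retain an intact reading frame or clear inhibitor sensitivity, screen more clones or use a second guide further downstream.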